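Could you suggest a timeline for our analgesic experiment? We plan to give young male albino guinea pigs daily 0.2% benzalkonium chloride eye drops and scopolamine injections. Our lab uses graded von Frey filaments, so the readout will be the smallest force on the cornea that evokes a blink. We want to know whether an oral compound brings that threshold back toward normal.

Most people would induce for a week or two and then measure a baseline. On this regimen that risks measuring numbness, whichever filaments you use. In practice, corneas are swollen, sometimes ulcerated and barely responsive around day 10. The numbness passes despite continued dosing, and they are hypersensitive by day 21. Arrange veterinary monitoring and humane endpoints, and keep dosing as welfare allows. Take your baseline on day 21, confirming largely healed ulcers and blinking at lower forces than in saline controls. Then treat on days 22 through 35 with induction still running.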